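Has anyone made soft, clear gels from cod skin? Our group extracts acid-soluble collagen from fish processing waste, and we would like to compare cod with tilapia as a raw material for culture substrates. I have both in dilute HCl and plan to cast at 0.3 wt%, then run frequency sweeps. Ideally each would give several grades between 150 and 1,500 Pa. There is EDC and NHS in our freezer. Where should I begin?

Most people would neutralize the collagen, choose an NHS:EDC ratio around 0.5, and titrate up from a few millimolar. With tilapia, that invites turbid fibrils, an irregular dose response and wasted samples at the bottom end.

Your best move is to keep NHS at 10% of EDC on a molar basis. Unneutralized tilapia collagen should then go from around 150 Pa at 22 mM EDC to around 1,500 Pa at 100 mm final concentration. Beyond that the curve flattens and does not turn down. At 10 mM it barely holds together.

Try 22, 50 and 100 mM with each extract. Mix the pH 3 collagen and crosslinkers ice-cold, with identical NaCl and no neutralizing buffer. Pour straight away, allow a night at 25 °C, and soak in PBS six times for 40 minutes. Run your sweeps at 37 °C after 24 hours.

The numbers come from one lab's tilapia collagen, so for cod they are only a starting guess. If your cod gels are stable and stiffen in order, interpolate between adjacent doses and test one prediction with a fresh gel.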